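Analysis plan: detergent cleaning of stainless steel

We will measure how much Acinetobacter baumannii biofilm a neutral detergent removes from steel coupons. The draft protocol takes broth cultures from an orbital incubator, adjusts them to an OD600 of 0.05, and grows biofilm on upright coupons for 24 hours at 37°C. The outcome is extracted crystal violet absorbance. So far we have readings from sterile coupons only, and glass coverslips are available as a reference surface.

Starter handling will be settled before any detergent is tested. Equal OD does not make inocula equivalent, because static starters of this species yield much more biofilm on glass at 24 hours than shaken ones. The draft could therefore leave little biomass to remove. The benefit is not established for steel, so a pilot will include both surfaces.

We will grow at least three independent starters without agitation and three with it, in low-salt LB for 24 hours at 37°C, using identical vessels and volumes. Static cultures will be mixed only at harvest. Each starter will be diluted directly to 0.05 and used on steel and glass.

For each surface, gain will equal the mean static signal divided by the mean shaken signal, after subtracting that surface's blank. We will adopt static starters if they raise the steel signal and scatter is small relative to the removal we want to detect.

Treated and untreated coupons will be compared only within one starter condition, which we will report. Conclusions will concern stained biomass, since the dye does not measure survival.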